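This entry is for interpreting MurG-GFP localization in antibiotic-treated *Bacillus subtilis*. It is tempting to read MurG clustering as cell wall inhibition. Yet the depolarizing ionophore valinomycin gathers MurG into large foci, as do the lipid II binders vancomycin and nisin. With valinomycin, small foci persist alongside them but dwindle with longer treatment. Vancomycin abolishes the small foci, and nisin displaces MurG into the cytosol.

Valinomycin also clusters fluid membrane domains, and MurG, which normally occupies them, probably follows. Depolarization probably drives the domain clustering. One possibility is that clustered MreB gathers the domains. However, MurG otherwise appears insensitive to loss of potential, and valinomycin immediately rigidifies the membrane too, so altered lipid packing could instead cause the clustering independently of depolarization or MreB.

Whatever the cause, judge wall synthesis by overlaying two GFP-MreB images taken 30 seconds apart. Movement stops with vancomycin and nisin but continues with valinomycin. Score only unclustered, membrane-bound MreB, since ionophores can cluster or detach it. Confirm depolarization with both GFP-MinD and DiSC3(5), using 1 µM dye in 1% DMSO. MinD alone also responds to some non-depolarizing drugs.

One workable setup treats cells at an OD600 of 0.3 with doses that reduce growth by 50–70% without lysis, followed by imaging at 10 and 30 minutes. Starting doses are 10 µg/mL valinomycin, 0.5 µg/mL vancomycin and 0.8 µg/mL nisin. For valinomycin, grow cells with 300 mM KCl and include an untreated control in that medium.

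Before using MurG to classify a compound, blind-score cells treated with these three drugs to check that their patterns separate, and include CCCP to see whether another depolarizer mimics valinomycin. The first scheme to try is recording whether small foci persist, vanish or give way to cytosolic signal.

These patterns hold for these three drugs with an inducible MurG fusion in exponential cells in Mueller-Hinton broth at 30°C. With other drugs, expression levels, growth phases or species, include the reference treatments anyway, and repeat the blind check before committing to a large screen.

MurG imaging remains appropriate when the question is simply where the enzyme goes, and its clustering does accompany stalled wall synthesis with vancomycin and nisin. To assign a mechanism, rely by default on MreB movement and the paired depolarization assays.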